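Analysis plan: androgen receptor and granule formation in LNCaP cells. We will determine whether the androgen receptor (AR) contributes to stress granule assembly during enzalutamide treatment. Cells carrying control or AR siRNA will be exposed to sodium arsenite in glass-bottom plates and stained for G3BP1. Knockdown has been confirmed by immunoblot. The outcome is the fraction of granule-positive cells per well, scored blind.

Granule counts reveal a supporting factor only when stress is near the threshold for assembly. Enzalutamide lowers that threshold, so about 20 µM arsenite induces granules although neither treatment does alone. Above roughly 100 µM, AR's contribution is lost, and the customary 500 µM risks a false negative.

We will first expose control-siRNA cells to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes, after 24 hours of 10 µM enzalutamide or vehicle. The working dose will be the lowest that yields clear granules in combination while each single treatment remains at background.

The primary contrast will be knockdown versus control under that combination, in parallel wells fixed at 30, 60 and 75 minutes. A deficit at the first two times that closes by the third will be reported as delayed assembly, without implying that AR is essential.

High-dose wells will serve only to show that both groups can form granules. We will verify unchanged G3BP1, YTHDF3, YB-1 and CAPRIN1 levels. Because this window rests on limited evidence, we will adjust the timing to our controls and repeat with an independent siRNA.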